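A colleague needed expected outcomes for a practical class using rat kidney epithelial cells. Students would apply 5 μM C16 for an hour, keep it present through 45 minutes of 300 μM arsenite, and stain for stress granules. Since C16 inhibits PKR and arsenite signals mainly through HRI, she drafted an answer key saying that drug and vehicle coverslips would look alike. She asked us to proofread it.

That key would probably mark correct observations wrong. Students should expect few or no granules after this C16 schedule, although eIF2α will remain strongly phosphorylated. Our colleague identified the right kinase, but that does not predict what the compound does to assembly. Like actinomycin D, C16 shifts HuR and TIA-1 out of the nucleus. These proteins may then soak up the released mRNA that would otherwise condense.

The most useful revision is to add a HuR stain for vehicle and C16, both before and after arsenite. Have students calculate mean nuclear intensity over mean cytoplasmic intensity, cell by cell. A drop relative to vehicle shows that HuR has moved.

They should identify granules by endogenous YB-1, which is already mainly cytoplasmic, and run a phospho-eIF2α blot to see whether the stress signal survives. The key should describe HuR as an indicator, since its causal role is unproven. If she wants a gentler dose, she should pilot it with the same readouts, because the effects of lower concentrations are not established.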